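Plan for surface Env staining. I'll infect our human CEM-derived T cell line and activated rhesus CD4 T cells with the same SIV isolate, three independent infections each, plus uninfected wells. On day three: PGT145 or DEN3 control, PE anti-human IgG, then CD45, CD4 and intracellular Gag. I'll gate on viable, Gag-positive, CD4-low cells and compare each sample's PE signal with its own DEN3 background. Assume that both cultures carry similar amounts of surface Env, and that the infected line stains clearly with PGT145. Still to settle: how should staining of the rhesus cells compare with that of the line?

PGT145 recognises a partly glycan epitope. Its long heavy-chain loop reaches between the V2 glycans at the trimer apex, notably the equivalent of HIV-1 N160, to contact basic residues underneath. Since the host cell processes those glycans, could the human line be creating a site that rhesus cells lack?

For that to happen, rhesus cells would have to leave the key site unoccupied, or process it into an incompatible form, on most trimers. The glycosylation sites and protein contacts are encoded by the virus and are the same in both cultures. Both hosts are primate T cells with highly conserved machinery for adding and trimming N-glycans. Crowding at the apex also restricts processing, so the glycans there are shaped largely by Env itself. Host differences are greatest in the terminal sugars of exposed complex glycans, which PGT145 does not require. They might shift the signal modestly, but are unlikely to create or abolish the epitope.

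With similar amounts of surface Env, I expect the Gag-positive, CD4-low rhesus cells to stain clearly above DEN3, at a level broadly comparable to the line. The fold over background need not match exactly, because primary cells and CEM cells differ in size and autofluorescence. Uninfected cells of both types should stay near their DEN3 baseline. I'll run the comparison as planned.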